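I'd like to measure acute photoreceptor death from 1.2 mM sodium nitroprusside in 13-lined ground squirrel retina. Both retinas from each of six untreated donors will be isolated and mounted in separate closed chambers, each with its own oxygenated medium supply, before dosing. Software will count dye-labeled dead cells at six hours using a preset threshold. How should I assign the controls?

Observer bias would be the usual concern, but your preset automated count deals with it.

The obvious control is the partner organ from the same individual, which understates an effect if treatment harms both. In living squirrels, nitroprusside at this concentration can injure the opposite eye. The route is unknown, but any route requires some connection between the two sides after dosing.

Your retinas will share no animal, medium or air space by the time the drug arrives, so treating one cannot affect the other.

Use ordinary pairing. Randomly give one retina from each donor nitroprusside and the other vehicle, keep dissection times and temperature matched, and analyze the six within-donor differences in cell death.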